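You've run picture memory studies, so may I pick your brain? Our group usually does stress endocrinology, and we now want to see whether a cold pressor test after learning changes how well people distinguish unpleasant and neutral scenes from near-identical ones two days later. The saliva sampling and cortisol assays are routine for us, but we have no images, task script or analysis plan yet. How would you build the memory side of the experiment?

I would build it as an emotional mnemonic similarity task.

1. Find paired images first, as this takes longest. Ask Stephanie Leal and Michael Yassa about their emotional scene pairs, or edit OASIS or NAPS pictures. Have about 20 people rate valence and arousal for all images, plus pair similarity, and match similarity across emotions so that it cannot mimic an emotion effect.

2. Using PsychoPy, show 60 unpleasant and 60 neutral scenes for 3 seconds each, with a valence rating and no mention of a test.

3. Immediately afterwards, randomise people to cold pressor or warm water. About 64 per group gives 80% power for d = 0.5.

4. At 48 hours, show 30 repeats, 30 lures and 30 new scenes per emotion, counterbalanced across participants. Ask "old, similar or new?" with standardised instructions. In an old/new test, forgetting the original also produces a correct lure rejection, which can reverse the apparent emotion effect.

5. Preregister P(similar | lure) minus P(similar | new scene), calculated per emotion, as the outcome and the stress by emotion interaction as the key test. Keep recognition, P(old | repeat) minus P(old | new scene), and cortisol associations secondary.

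Pilot about ten people at the full delay, because near-identical lures can fall to chance by then, and "similar" may come to mean "unsure", drawing repeats as often as lures. If so, use more distinct lures or a side-by-side choice between original and lure. Tell everyone that the second visit involves no cold water, so anticipatory stress doesn't affect retrieval.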